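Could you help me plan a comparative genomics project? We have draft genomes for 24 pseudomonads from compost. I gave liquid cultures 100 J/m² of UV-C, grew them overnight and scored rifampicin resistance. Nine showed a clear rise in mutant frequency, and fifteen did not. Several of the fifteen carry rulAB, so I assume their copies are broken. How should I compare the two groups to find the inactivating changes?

Retest the fifteen at lower doses before comparing any genomes. Your exposure may have killed so many cells that induction was hidden, and carrying rulAB, even in several copies, does not guarantee UV tolerance. An apparently unresponsive isolate can show induction of tens of fold after gentler treatment. With your present groups, you could end up hunting for defects in working genes.

1. Divide independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m², matching medium, density and depth. Include controls with and without Pol V.
2. Plate for survival straight away, then regrow overnight in the dark.
3. Determine resistant cells per viable cell. Induction is the exposed median over the unexposed median. Use a rank-based test corrected for multiple comparisons.
4. Go lower if 2 J/m² responds best or still kills heavily. This range rests on limited evidence, so let your survival counts guide you.
5. Rebuild the groups, accepting "not detected" only where low doses gave good survival. Your nine positives stand.

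Then compare rulAB and its regulatory regions between the revised groups. Treat any difference as a candidate until you have tested it genetically, ideally by deletion and complementation.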